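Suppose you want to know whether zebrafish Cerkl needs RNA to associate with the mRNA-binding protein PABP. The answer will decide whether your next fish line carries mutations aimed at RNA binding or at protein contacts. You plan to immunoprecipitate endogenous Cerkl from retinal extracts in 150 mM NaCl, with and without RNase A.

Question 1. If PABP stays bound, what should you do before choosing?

Digest at 150, 450 and 600 mM NaCl with 100 µg/mL RNase A, keeping an undigested control at each, then immunoprecipitate.

Question 2. Why is the original plan insufficient?

With CERKL overexpressed in human cells, PABP withstands ordinary digestion or high salt alone, but binding falls after high-salt digestion. Retinal Cerkl may or may not share that behavior.

Question 3. Which result favors targeting RNA binding?

If PABP per unit of Cerkl falls only with both treatments, report RNA dependence at high salt and make the RNA-binding mutant first.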